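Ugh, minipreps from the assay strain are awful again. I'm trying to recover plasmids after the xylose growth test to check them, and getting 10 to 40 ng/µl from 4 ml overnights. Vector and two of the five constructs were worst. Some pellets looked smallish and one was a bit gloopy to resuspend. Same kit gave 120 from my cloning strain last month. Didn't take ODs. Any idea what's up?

My best bet is that the cultures are growing poorly or partly lysing before you harvest. Small pellets mean less plasmid, and gloopiness before adding lysis buffer suggests released DNA, although capsule slime can look similar. The assay strain may also simply prep badly, particularly if it is endA positive, which gives degraded DNA. Plasmid loss comes third, especially with ampicillin.

Next time, grow fresh colonies in LB with fresh antibiotic and no xylose or inducer, harvest at 12 to 14 hours and take ODs. Use the kit's optional nuclease removal wash, elute in 30 µl of warm buffer, and prep your cloning strain alongside to check the kit.

Low or falling ODs point to growth trouble or lysis, so harvest earlier. Normal ODs with a smear on a gel suggest nuclease. Normal ODs with faint, clean bands suggest low copy number or loss, which plating with and without antibiotic will distinguish.

If you only need to check the plasmids, transform 1 to 2 µl of your existing preps into the cloning strain and prep a few colonies, or PCR the inserts for sequencing.

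Since the vector was among the worst, check that it grows like the plasmid-free host and an inactive-insert control on a permissive carbon source. A sick control could make your constructs look falsely good on xylose. Read early ODs every few minutes, as cultures can lyse and regrow by morning. A plasmid occasionally promotes lysis by a host prophage, so if you see a dip, spot supernatant dilutions on a sensitive strain and look for plaques.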